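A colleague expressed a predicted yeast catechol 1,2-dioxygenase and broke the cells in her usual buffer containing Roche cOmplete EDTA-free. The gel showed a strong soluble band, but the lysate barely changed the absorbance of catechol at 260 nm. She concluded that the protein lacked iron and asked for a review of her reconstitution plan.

She should first lyse fresh cells without the protease inhibitor cocktail and assay promptly, without freezing. Although EDTA-free, this product can remove nearly all activity, and storage can also make working enzyme look dead. That is known for one yeast enzyme, so she should check hers by splitting the pellet and lysing with and without cocktail. She should then add it to some untreated lysate, matching her original dose and exposure. Activity that appears on omission and drops on addition confirms interference. Iron deserves attention if the untreated lysate stays inactive.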